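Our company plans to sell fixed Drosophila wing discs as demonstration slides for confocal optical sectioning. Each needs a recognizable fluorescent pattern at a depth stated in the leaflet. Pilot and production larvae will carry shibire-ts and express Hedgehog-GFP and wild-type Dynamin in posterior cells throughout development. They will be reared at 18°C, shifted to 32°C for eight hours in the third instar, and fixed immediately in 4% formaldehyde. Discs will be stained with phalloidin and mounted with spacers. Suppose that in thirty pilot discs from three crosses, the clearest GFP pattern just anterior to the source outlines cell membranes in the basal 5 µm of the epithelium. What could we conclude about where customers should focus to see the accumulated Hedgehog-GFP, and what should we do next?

The first concern is whether the basal pattern shows where Hedgehog normally travels. It might not. Eight hours at 32°C blocks Dynamin-dependent uptake in anterior cells, while the rescued posterior cells should keep supplying protein, so it can accumulate where it would ordinarily be cleared. Fixation and washing could also remove a soluble apical pool while retaining protein bound to basal membranes.

Neither possibility undermines your leaflet, however. Customers will receive discs with the same genotype, temperature shift and fixation, so whatever shaped the pilot pattern should shape theirs too.

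Could the optics mislead you? Signal weakens with depth, favoring whichever surface faces the coverslip, but that would not create membrane outlines at the basal end. Phalloidin bleed-through could outline cells, but it should follow actin across the disc and be strong apically, rather than pick out a basal zone beside the source. Spacers limit compression, and thirty discs from three crosses make a chance result unlikely.

What can change between slides is the distance from the coverslip, because discs curve and can settle either way up. The depth should therefore be stated relative to the tissue, for which phalloidin already supplies a landmark.

You can conclude that the basal 5 µm is the best place to see accumulated Hedgehog-GFP in this preparation, and I am confident that production discs will agree. Go ahead with the protocol unchanged. Have the leaflet tell customers to find the GFP-bright posterior compartment, move just anterior to its edge, and focus within 5 µm of the basal surface, at the opposite end of the columnar cells from their bright apical actin belts.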